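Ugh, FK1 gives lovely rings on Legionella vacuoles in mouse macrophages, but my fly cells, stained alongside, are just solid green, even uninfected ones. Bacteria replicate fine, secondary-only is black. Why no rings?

My best bet is that any rings are buried under the fly cells' own ubiquitin conjugates. FK1 sees polyubiquitinated proteins throughout the cell, and your black secondary-only control points to signal from the primary. Masking varies between labs and is unconfirmed in fly cells, so check it in yours.

The quickest check is to reimage your existing slides by confocal at lower gain. Next, stain intact wild-type and dotA infections, fixing at one and four hours. Include uninfected cells and macrophages, and label the bacteria in another color. If wild type clearly differs from dotA, score intact cells.

In order of likelihood, I'd consider these causes:

1. Soluble conjugates are masking the rings. If wild type stays obscured, stain isolated vacuoles. Break cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide to preserve ubiquitin chains. Pellet nuclei at low speed, spin the supernatant onto coated coverslips, then fix and stain, identifying vacuoles with a membrane marker. Process macrophages identically, checking that their score holds and dotA stays negative. Alternatively, extract cells with 0.02% saponin or about 0.005% digitonin in cytoskeleton buffer such as PHEM for 30 to 60 seconds, then go straight into 4% paraformaldehyde for 15 minutes. Avoid Triton at this stage, since it can dissolve the vacuole membrane.

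2. The antibody concentration or exposure suits macrophages but saturates fly cells. Lower the exposure until no pixels clip, take single confocal sections through the bacteria, and try FK1 at threefold and tenfold greater dilution. Plating on coverslips coated with 0.5 mg/ml concanavalin A flattens S2 cells in about an hour and helps them survive extraction.

3. The cells are stressed and accumulating conjugates. Fly cells heat shock at 37°C, so if they shared the macrophages' incubator, keep them at 25 to 28°C next time and use a log-phase culture.

If rings appear once the cytosol is gone, masking is the likely explanation. If wild-type vacuoles stay bare, check that fragile ones weren't lost, then try FK2, which also detects monoubiquitinated proteins and, being an IgG, often behaves better than the IgM FK1. Should that fail too, express tagged ubiquitin at low levels before concluding that recruitment differs in your line. While the cytosol obscures the vacuoles, report recruitment as not assessable rather than reduced.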